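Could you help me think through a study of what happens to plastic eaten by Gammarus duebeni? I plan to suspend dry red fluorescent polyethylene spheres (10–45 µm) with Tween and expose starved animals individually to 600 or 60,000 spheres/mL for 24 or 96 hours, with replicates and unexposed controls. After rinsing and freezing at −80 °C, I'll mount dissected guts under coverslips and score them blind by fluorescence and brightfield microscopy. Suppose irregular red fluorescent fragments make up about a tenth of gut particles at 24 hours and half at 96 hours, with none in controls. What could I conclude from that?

The first thing I'd ask is whether handling could make the fragments. Polyethylene is tough, Tween only wets it, and freezing without grinding is unlikely to shatter it. Coverslip pressure tends to flatten spheres. More tellingly, both time points get identical handling, so this damage would have to become far more effective in the 96-hour guts to explain your result. That seems unlikely.

Fragments already in the stock could also accumulate if guts retained them preferentially. Starting from a rough guess of 1% irregular particles, reaching half would take about hundredfold enrichment. Breakage in the amphipod's mandibles and gastric mill is more plausible, and examining an animal-free suspension, incubated, frozen and mounted alike, would check this cheaply. Natural fluorescent debris is a poor explanation because your unexposed guts contain none.

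You could reasonably conclude that the animals ingest the spheres and very probably fragment them, with fragments making up more of the gut particles after longer exposure. You couldn't say that half the ingested plastic was broken, since one sphere can yield many pieces, or derive a fragmentation rate, since egestion and re-ingestion also shape gut contents. Report sphere and fragment counts and sizes for each dose alongside the proportions.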